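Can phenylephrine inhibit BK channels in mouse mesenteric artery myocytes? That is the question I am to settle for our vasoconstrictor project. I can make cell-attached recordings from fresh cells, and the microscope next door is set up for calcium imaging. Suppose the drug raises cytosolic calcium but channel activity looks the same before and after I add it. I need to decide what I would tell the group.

A quick "it cannot inhibit BK" would claim more than that trace shows. In rat renal arteriolar smooth muscle, angiotensin II also raises calcium and leaves BK activity flat, yet cuts it by some 90% when ionomycin keeps calcium elevated. That isn't established for my drug or my cells, so borrowing the approach is something to try.

First I'll image calcium to check whether phenylephrine adds any further rise in ionomycin. Angiotensin II adds none in the renal cells, and I need to know whether calcium stays level in mine.

For patching, I'll start from the renal conditions: room temperature, saline with 1.8 mM calcium, about 145 mM KCl in the pipette, and 0 mV pipette potential. I'll record baseline, then 1 µM ionomycin, then phenylephrine on top. Using NPo, channels times open probability, I'll compute 1 − NPo(phenylephrine plus ionomycin)/NPo(ionomycin). Cells given vehicle on the same schedule will show any rundown, and I'll call a fall beyond theirs inhibition at high calcium. I'll run this before giving the group a verdict.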